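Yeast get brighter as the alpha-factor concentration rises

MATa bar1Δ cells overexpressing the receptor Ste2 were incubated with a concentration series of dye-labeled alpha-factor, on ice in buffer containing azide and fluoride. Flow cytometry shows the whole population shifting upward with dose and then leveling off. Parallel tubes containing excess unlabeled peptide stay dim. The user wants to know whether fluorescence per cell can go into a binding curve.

Per-cell fluorescence can rise for general reasons when yeast respond to pheromone. Over several hours, growing cells shmoo and can build up about three- to fourfold more reporter protein regardless of promoter. Promoter assays under those conditions need side-scatter normalization and constitutive controls.

Here, however, the cells were kept cold and depleted of energy throughout exposure. They could neither grow shmoos nor accumulate new protein, and the signal comes from added peptide. The upward shift can be read as binding, so analyze it in the usual way.

Gate single cells consistently and take the median fluorescence of each tube. At each concentration, subtract the value from the tube with excess unlabeled peptide, which removes autofluorescence and nonspecific binding. Fit the remainder to F = Fmax × L/(Kd + L), where L is the free concentration of labeled peptide. Check that binding has reached equilibrium and that the cells do not appreciably deplete the peptide. Report Kd for the labeled ligand with its replicate uncertainty.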